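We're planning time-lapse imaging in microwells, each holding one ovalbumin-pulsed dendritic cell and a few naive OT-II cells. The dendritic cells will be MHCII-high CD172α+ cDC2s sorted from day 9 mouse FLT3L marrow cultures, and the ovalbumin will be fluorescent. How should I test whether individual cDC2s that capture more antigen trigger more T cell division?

Most people would begin by plotting division against ovalbumin brightness across all wells. However, about half of those wells could hold CD115+ CX3CR1+ DC-lineage precursors, which share the cDC2 gate, capture more antigen and prime poorly. Mixing the two cell types could make high uptake appear to hinder priming.

Stain for both markers during the sort, setting boundaries with fluorescence-minus-one controls, and load CD115− CX3CR1− cells as your cDC2s. Include CD83 so that mature and immature cells can go into separate arrays. Then relate brightness to division within each array.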